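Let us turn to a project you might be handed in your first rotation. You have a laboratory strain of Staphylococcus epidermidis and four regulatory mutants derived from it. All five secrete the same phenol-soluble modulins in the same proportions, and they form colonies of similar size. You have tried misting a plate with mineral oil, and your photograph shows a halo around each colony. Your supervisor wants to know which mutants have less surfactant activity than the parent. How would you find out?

The usual approach is to rank the halos by width, and its weakness is that width reflects how well a surfactant travels as well as how active it is. That matters when strains make chemically different surfactants. A poorly soluble peptide may stay close to the colony, giving a small halo even though the colony is rich in activity. With a mixed collection of species, you would therefore also measure how far drops of colony extract spread on Parafilm.

Now, what do our five strains secrete? They release the same peptides in the same proportions. Whatever limits movement for the parent limits it for every mutant, so none gains an advantage from a more mobile product. We can go ahead with halos alone.

First, grow at least three independent cultures of each strain. Spot 5 µL of each on tryptic soy plates containing 1.5% agar, leaving room between spots and including the parent on every plate.

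Second, incubate all the plates for the same time, say 18 to 24 hours at 37°C.

Third, mist them with mineral oil and photograph them immediately, with a ruler in the frame.

Fourth, measure from the edge of the colony to the edge of the halo, so that the colony itself does not count toward the width.

Finally, calculate the mean and spread for each strain and compare each mutant with the parent. Treat differences within replicate error as ties. A mutant with a consistently narrower halo can be reported as having reduced surfactant activity under these conditions.

Be careful with your wording when you write it up. You have not measured peptide concentration, so a halo half as wide does not mean half as much peptide. But your supervisor asked which mutants fall below the parent, and these plates will answer that.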